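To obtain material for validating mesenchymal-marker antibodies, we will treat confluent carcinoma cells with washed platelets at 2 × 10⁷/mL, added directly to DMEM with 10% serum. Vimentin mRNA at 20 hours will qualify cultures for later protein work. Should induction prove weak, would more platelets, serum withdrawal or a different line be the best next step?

All three options leave one thing unexamined: a stimulus meant to switch on at its target must first pass through the surrounding liquid. Anything that can be set off in transit risks arriving partly spent. Here, DMEM's roughly 1.8 mM calcium probably lets platelets activate prematurely, so you could discard a perfectly useful line as unresponsive.

Because this calcium can suppress induction, make EGTA titration the first contingency. Add 0, 1, 1.5, 2, 2.5 or 3.5 mM immediately before the platelets, with matching buffer and TGF-β (20 ng/mL) wells. Around 2 mM can enhance vimentin induction, but above 3 mM it can almost vanish. Support for those figures is limited, so select the dose that gives your best platelet response while leaving attachment, baseline expression and the TGF-β response unchanged.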